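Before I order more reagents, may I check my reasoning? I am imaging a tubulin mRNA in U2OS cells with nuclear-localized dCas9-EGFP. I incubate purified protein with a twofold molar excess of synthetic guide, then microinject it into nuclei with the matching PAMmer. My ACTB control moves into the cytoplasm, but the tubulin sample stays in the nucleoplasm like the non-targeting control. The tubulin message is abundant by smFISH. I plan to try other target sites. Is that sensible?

Your protein meets an excess of guide before it enters the cell, and that decides the next step. Failed labeling can reflect guide shortage when cells make dCas9 from a strong CMV promoter and guide from just one U6 cassette. Unloaded protein then lights up nucleoli, and tandem cassettes with lower dCas9 expression are the remedy. You set the ratio in the tube, so that imbalance in expression cannot arise. Your ACTB result also shows that the protein and injection work.

Go ahead with new sites. First check that the present guide is intact and that it and the PAMmer match the expressed isoform. Then choose two or three other sites, order a matching PAMmer for each and keep your mixing ratio and timing unchanged.

Inject the ACTB and non-targeting controls in the same session. Subtract background from mean cytoplasmic and nuclear intensities, take their ratio, and pursue sites that exceed the non-targeting value. Relocation alone does not establish specificity, so confirm overlap with smFISH and check that tubulin RNA and protein levels hold steady.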